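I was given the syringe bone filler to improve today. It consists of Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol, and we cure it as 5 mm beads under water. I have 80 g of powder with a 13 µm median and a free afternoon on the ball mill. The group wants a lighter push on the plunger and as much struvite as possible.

I shouldn't grind all of it. Water has to soak into this paste, and fines apparently choke its route, even in small pieces. I could lose nearly all my struvite to dittmarite, which needs far less water, and convert no more powder. The plunger might get stiffer too.

I'll reserve 20 g as a coarse control, wet-mill 15 g in ethanol to 3–4 µm, dry it, and blend it with the remaining 45 g. Then I'll compare injection force and phases at equal loading, keeping only as much fine powder as handling requires.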